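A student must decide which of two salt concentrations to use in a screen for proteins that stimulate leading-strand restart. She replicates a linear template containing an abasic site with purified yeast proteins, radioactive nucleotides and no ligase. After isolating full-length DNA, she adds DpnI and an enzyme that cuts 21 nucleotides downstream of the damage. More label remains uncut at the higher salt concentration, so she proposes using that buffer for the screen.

Does more uncut label justify her choice?

No. Lagging-strand daughters can also resist cleavage there, and their contribution may vary with the buffer.

How should she change the digest?

She should space three sites across roughly 20 to 85 nucleotides and add the enzymes successively, because re-priming gaps can be longer still. This range is provisional and sacrifices shorter gaps.

What should she compare?

She should compare restart strands on native/denaturing two-dimensional gels, using the shortest window that eliminates Okazaki fragments in both buffers while preserving stalled and restart strands. Distant cleavage proves nothing, since both daughters are duplex there.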